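A bright tag and the correct band on a blot are easily read as proof that a zinc-finger protein will bind DNA. Yet preparations that reveal no preferred DNA sequence often pass both checks. Success varies with the expression system, for unknown reasons, and only the binding experiment sorts good from bad.

Similarly, microchannels cast in a water-softening polymer composite copy their mold faithfully, then lose much of their depth during soaking and heat sealing. Early inspection overpredicts flow. Both checks certify something easier than the job itself.

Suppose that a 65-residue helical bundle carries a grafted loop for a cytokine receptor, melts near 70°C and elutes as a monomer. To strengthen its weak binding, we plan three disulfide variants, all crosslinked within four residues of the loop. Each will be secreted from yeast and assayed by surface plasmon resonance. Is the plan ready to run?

The plan leaves the scaffold alone because it looks sound, but looking sound overstates performance whenever function demands something further. Melting temperature is our blot band or freshly cast channel, and positioning the loop precisely is the further demand. Heat-resistant helices may still be splayed, so the plan could miss its best variant.

Revise it. A distant, scaffold-only disulfide can improve affinity more than tenfold and beat those beside the motif, probably by realigning stiff helices. The evidence is thin, so spread the candidates: one joining the far ends of the loop-bearing helices, one near the graft junctions, and one tying the loop to the remaining helix. Measure all three beside the parent, assuming none is neutral.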